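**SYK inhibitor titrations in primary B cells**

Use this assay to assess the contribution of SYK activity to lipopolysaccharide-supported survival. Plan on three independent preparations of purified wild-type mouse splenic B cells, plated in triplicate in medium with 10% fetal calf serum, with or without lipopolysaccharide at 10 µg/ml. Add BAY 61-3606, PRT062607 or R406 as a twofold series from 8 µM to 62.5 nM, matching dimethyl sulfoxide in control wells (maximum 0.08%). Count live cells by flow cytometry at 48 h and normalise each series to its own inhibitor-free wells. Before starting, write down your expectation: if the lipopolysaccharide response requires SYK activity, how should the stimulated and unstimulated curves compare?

Normalised inhibitor curves are most at home with cell lines, whose untreated wells stay healthy and provide a dependable baseline. Your resting splenic B cells die steadily without survival factors, and their survival partly relies on tonic receptor signalling through SYK. The unstimulated curve therefore starts from fewer cells and may itself decline. Enough should remain at 48 h to count, though, and a basal requirement doesn't hide an additional one. If LPS triples the live count and inhibition removes that benefit, the normalised stimulated curve ends at a third of the unstimulated one, wherever that lies.

General toxicity could also reduce counts, especially at several micromolar, where these compounds lose selectivity. But killing the same fraction regardless of stimulus would give overlapping normalised curves, so your unstimulated series already tests for it. To mimic SYK dependence, toxicity would have to favour activated cells, across three different compounds, at doses that largely spare resting cells. That is much less likely than an effect on their shared target, although separation seen only at 4 to 8 µM would be weak evidence.

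Reading counts as survival also assumes little division. LPS-stimulated B cells are generally only entering their first divisions by 48 h, so blocked proliferation may enlarge the effect somewhat, but is unlikely to explain loss of most of the LPS advantage.

If the response requires SYK activity, you should expect the stimulated curve to fall further than the unstimulated curve with all three inhibitors, with the unstimulated curve staying flatter over the selective range. In raw counts, the LPS wells should start higher and converge towards the unstimulated wells, so plot the stimulated-to-unstimulated ratio at each dose and look for it to approach one. Overlapping normalised curves would instead mean that LPS retains its proportional benefit despite the inhibitor.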